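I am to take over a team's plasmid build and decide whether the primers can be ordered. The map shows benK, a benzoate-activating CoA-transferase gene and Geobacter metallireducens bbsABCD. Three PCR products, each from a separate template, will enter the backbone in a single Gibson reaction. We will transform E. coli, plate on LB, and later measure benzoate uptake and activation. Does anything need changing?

The colonies I get to screen will be the cells that received a circular plasmid and could grow with it. So I should think about what each plasmid does inside its host, even uninduced.

The troublesome arrangement in E. coli on rich medium is BenK plus an activating enzyme with nothing to consume benzoyl-CoA. That gives no correct clones, probably because the thioester locks away free CoA. Would any cell on our route be asked to maintain that arrangement?

No. The templates are separate, and all three pieces enter the vector in one reaction. The first plasmid to hold both benK and the transferase gene also holds bbsABCD, which supplies the consuming enzymes. This combination can be cloned with uptake and activation intact, so I have nothing to redesign.

I'll check the overlaps as I always do, sequence the candidates, and run our planned measurements, using a thioester assay for activation and growth with benzoate against a transporter-free control for uptake. The primer order goes in today for the map as drawn.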